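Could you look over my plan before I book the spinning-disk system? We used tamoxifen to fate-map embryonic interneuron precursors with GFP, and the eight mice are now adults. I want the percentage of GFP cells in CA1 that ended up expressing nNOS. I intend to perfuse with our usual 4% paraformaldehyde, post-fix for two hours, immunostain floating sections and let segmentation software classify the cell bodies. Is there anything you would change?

Change the fixative to brief 1% paraformaldehyde, with no 4% perfusion. Despite your short post-fix, 4% could conceal roughly half your nNOS-positive cell bodies, probably through epitope masking, and software would call them negative. The benefit is not established for every antibody, so first stain both preparations together and find the shortest fixation that preserves GFP and structure. Then compute 100 × double-positive somata / all GFP somata per animal. Don't set your negative threshold on pyramidal cells, which reveal nNOS when lightly fixed. Present the percentage as a minimum, because segmenting somata misses process-only staining.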